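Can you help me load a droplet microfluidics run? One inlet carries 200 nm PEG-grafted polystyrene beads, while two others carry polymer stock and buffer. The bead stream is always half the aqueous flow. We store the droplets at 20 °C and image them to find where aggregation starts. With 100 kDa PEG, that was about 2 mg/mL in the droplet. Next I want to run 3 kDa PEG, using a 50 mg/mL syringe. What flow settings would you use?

Change the syringe first. It can deliver at most 25 mg/mL to a droplet, so the whole sweep would probably be blank. For PEG-grafted polystyrene, short free chains can need 40–50 times the mass concentration of 100 kDa PEG, much more than hard-sphere or overlap scaling suggests. Expect onset around 80–100 mg/mL, in droplets as in tubes.

Load 300 mg/mL stock, since 200 mg/mL would only just reach onset at your maximum setting. The droplet concentration equals the stock concentration times its fraction of the aqueous flow. For a total of 6 µL/min, hold the beads at 3 µL/min and run polymer at 0, 0.8, 1.2, 1.6, 2, 2.5 and 3 µL/min, with buffer making up the rest. This gives 0, 40, 60, 80, 100, 125 and 150 mg/mL.

Image the droplet bottoms for rapidly separated material, since distinctive strings or branches are unlikely. The multiplier has little evidence behind it, so refine around the first positive setting and use stronger stock if necessary. Confirm in a tube that dilution reverses the aggregation.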